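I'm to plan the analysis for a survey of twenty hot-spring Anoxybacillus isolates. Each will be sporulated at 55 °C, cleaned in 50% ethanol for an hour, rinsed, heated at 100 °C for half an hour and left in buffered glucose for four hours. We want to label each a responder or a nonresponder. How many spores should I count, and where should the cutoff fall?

Before doing any arithmetic, I notice that we'd be treating twice-processed material as though it retained its original abilities. Different parts of a cell tolerate different temperatures, so routine heating or freezing can take out one activity and leave the rest looking fine. I remember that yeast membranes from starved cells, once stored frozen, can show almost no activity of their main proton pump, though fresh membranes from fed cells show plenty.

Our spores could likewise stay bright and whole with their sugar response gone. My nonresponder column would then record our handling, and counting more spores would only make the wrong answer more precise.

There is a specific reason to worry. In Geobacillus and Parageobacillus, ethanol and heat are alternative activations, and ethanol followed by heat brings germination down to 5% or less. I can't assume that Anoxybacillus does the same, so I'll compare untreated, ethanol-only, heat-only and ethanol-then-heat portions from three independent crops, starting with a few isolates. I'll count 100–150 spores at zero and four hours, with and without 100 mM glucose, treating anything under about 5% as below quantification. No isolate gets labelled a nonresponder until I've seen its ethanol-only and heat-only results.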